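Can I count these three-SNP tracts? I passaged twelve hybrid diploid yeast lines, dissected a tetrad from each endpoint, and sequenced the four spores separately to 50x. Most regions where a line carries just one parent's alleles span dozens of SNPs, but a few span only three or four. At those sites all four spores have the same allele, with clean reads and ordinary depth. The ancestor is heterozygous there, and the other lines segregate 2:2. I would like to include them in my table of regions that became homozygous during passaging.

Yes, include them. Short tracts are a concern when homozygosity is inferred from reads of the diploid itself. There, a local alignment problem can hide one allele at several neighboring SNPs, even at high coverage. For such calls, a sensible starting rule is to require ten SNPs unless there is independent confirmation.

Your genotypes come from all four haploid spores, sequenced individually. Each has only one allele to report, so the caller never had to detect a second allele in a mixture. Had the diploid remained heterozygous, you would expect 2:2 segregation, or occasionally 3:1 after meiotic conversion. You have 4:0, which is exactly the evidence used to confirm a doubtful tract. The 2:2 pattern in your other lines also shows that both alleles can be read at those positions.

Go ahead as planned. Group consecutive 4:0 markers from the same parent into tracts, and list each with its line, coordinates, retained parent and SNP count. The outermost markers within a tract give its minimum length, and the flanking heterozygous markers give its maximum.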